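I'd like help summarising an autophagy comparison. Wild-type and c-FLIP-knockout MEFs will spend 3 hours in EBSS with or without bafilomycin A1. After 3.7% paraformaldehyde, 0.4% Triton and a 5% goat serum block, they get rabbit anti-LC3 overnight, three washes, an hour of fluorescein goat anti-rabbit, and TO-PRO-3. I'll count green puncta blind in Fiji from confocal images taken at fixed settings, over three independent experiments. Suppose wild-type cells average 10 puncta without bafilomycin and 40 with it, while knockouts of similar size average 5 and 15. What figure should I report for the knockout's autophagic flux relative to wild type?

Report the knockout's flux as about 33% of wild type, a reduction of roughly two thirds.

Flux is estimated from the extra puncta that accumulate when bafilomycin blocks lysosomal degradation. Wild-type cells gain 40 − 10 = 30 puncta per cell over 3 hours, and knockouts gain 15 − 5 = 10, so the relative flux is 10/30. Comparing the fold increases, threefold against fourfold, would give 75%, but that scales each genotype to its own baseline and hides the difference in how much material passes through the pathway.

The pattern points to reduced autophagosome formation. A block in degradation would tend to raise the count without bafilomycin, whereas your knockouts have fewer puncta in both conditions. Because the cells are of similar size, imaged at fixed settings and counted blind, puncta per cell is a fair basis for comparison.

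Calculate the bafilomycin-induced difference for each genotype within each experiment, then report the mean ratio and its spread, with the three experiments as your replicates. Show the four underlying counts alongside it. Suitable wording would be: "During 3 hours of starvation, autophagic flux, measured as bafilomycin-dependent accumulation of LC3 puncta, was approximately one third of the wild-type level in c-FLIP-knockout MEFs (10 versus 30 puncta per cell)."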